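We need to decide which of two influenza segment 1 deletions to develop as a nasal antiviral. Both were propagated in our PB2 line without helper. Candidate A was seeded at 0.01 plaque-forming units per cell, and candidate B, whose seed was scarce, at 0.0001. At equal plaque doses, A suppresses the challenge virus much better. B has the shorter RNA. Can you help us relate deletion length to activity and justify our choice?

Remake both candidates at the same multiplicity, starting around 0.01, before attributing anything to length. Your line supplies PB2, so neither deleted segment should be needed to form a plaque. At 0.0001, particles missing it seldom share a cell with particles carrying it, and they probably multiply over successive rounds. That alone could cost B more than tenfold in suppression without lowering its titer.

Harvest each culture at its own plaque peak. In seeds and harvests, quantify each deletion with a junction-spanning RT-qPCR primer and its own standard curve, then divide by the mean copies of segments 5 and 8. Replicate these measurements. If the references agree and the old B stock has a low ratio, suspect segment loss. Use RT-PCR to exclude new deletions.

Then compare dilution series in cells lacking PB2, using a challenge multiplicity of 0.01 and reading plaques on non-complementing cells. Rank on suppression, supported by RNA content and titer. The best production multiplicity may differ between constructs, so check neighboring tenfold steps. Even then, two candidates cannot establish a general effect of length.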